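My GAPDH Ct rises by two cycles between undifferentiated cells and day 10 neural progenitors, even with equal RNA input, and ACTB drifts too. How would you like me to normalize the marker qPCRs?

I'd normalize to the geometric mean of two or three reference genes that you've shown to be stable across your differentiation, and drop GAPDH and ACTB. Glycolysis and the cytoskeleton both change during neural induction, so their drift is plausible. Using GAPDH here could inflate your day 10 markers about fourfold.

First, check that the shift isn't technical. Run six to eight candidates from different pathways on your existing cDNA, such as TBP, RPLP0, YWHAZ, HPRT1, PPIA, UBC and HMBS. Include every time point from at least three differentiations, keeping all samples for a given gene on one plate. Rank them with geNorm or NormFinder, and look at the raw values too. You want mean Cts within about half a cycle across stages and primer efficiencies of 90 to 110%.

If some candidates stay flat, use those. If they all rise together by about two cycles, suspect RNA quantification, degradation or reverse transcription, which the ranking programs can miss. Treat with DNase, remeasure with a fluorescent RNA assay, check integrity and remake all the cDNA in one batch. A fivefold cDNA dilution should add about 2.3 cycles, and a clearly smaller shift suggests inhibitors, so clean up that RNA. An external RNA spike added before reverse transcription will test that step directly.

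For the calculation, average the reference Cts in each sample, which is equivalent to taking the geometric mean of their quantities. Subtract that from the marker Ct and do your statistics on these delta Ct values, with each differentiation as one replicate. For markers barely detectable at day 0, as PAX6 or SOX1 may be, plot expression relative to the references, because fold changes over a near-zero baseline are mostly noise.

Should nothing prove stable despite good RNA, normalize to carefully measured input, say so in the methods, and confirm the main markers by staining or flow.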